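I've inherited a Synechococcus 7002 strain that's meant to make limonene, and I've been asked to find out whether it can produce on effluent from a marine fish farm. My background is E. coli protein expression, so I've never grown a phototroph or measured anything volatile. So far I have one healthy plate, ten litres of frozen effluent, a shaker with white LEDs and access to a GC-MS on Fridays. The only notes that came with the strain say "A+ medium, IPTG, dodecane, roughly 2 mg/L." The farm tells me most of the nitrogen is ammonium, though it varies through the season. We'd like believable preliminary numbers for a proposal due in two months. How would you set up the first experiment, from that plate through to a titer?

I'd first reproduce the 2 mg/L in A+ alongside the effluent, so a low titer is interpretable.

- Restreak, and ask the strain's maker which antibiotic it needs. Start an A+ culture, including vitamin B12, which 7002 requires. Allow about a week at 30 to 34 °C and 150 rpm, raising light from 50 to 150 µmol photons/m²/s. Freeze some in 5% DMSO.
- Thaw, pool and filter-sterilize the effluent. Measure ammonium, phosphate, salinity and pH, then refreeze aliquots.
- Run triplicates of A+, plain effluent, effluent with B12, phosphate, iron and trace metals, and A+ with nitrate replaced by matching ammonium. The last separates nitrogen shortage from inhibition.
- Inoculate washed cells at OD730 0.1, using 50 mL per 250 mL flask. Effluent nitrogen may run out early, so induce everything the next day with 1 mM IPTG and add 5 mL dodecane to trap limonene.
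- Include induced, dodecane-free controls for each medium. Dodecane may be harmless here, but tolerance can change with the medium. If it slows growth, try a denser inoculum or wait about 72 hours before adding IPTG and dodecane, keeping whichever gives the best titer.
- Record OD and sample 200 µL dodecane two, four and seven days after induction. Spin, then freeze in glass vials until Friday.
- Quantify ions 68 and 93 against 0.1 to 50 mg/L limonene in dodecane, with an internal standard. On a nonpolar column limonene precedes dodecane, so switch the filament off afterwards.

Divide the overlay concentration by ten for your titer. Expect less than 2 mg/L without added CO2, and reserve three weeks for an independent repeat.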